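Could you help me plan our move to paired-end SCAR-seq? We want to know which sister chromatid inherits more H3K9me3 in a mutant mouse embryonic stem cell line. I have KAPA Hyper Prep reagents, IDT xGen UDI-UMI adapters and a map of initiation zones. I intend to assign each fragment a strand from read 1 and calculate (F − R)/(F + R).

Add an H4K20me2 control from MCM2-2A mouse embryonic stem cells. In single-end KAPA Hyper Prep SCAR-seq, libraries with your adapters appear to report the nascent strand's complement, silently exchanging leading and lagging. Whether paired-end runs do so isn't established.

Process the control identically, without correction. Its leading-strand bias should score negative left of initiation zones and positive to their right. If so, keep your formula. If it is mirrored, first try multiplying control and sample scores by −1, once only. Assign H3K9me3 to a chromatid when the control reads as leading.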